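Dear colleague,

Staining for Foxl2 and Sox9 is meant to count granulosa cells, which support developing eggs and carry the first protein without the second. In fetal mouse gonads undergoing sex reversal, however, a different population fits that description too, so the count runs high. Even a two-part rule excludes only the alternatives it was built to exclude. I thought of this on reading your outline.

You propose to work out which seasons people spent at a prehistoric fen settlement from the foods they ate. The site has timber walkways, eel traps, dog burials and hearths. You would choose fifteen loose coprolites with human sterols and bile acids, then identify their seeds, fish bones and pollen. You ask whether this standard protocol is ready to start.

Your two lipid classes make just such a rule, and the fen's dogs may fit it as those other cells do. Specimens that pass on both counts can be rich in dog DNA. Perhaps dogs shared meals or ate excrement, though nobody has established why. Fish waste scavenged long after the catch could then enter your calendar as a human meal.

So add one step first, because the clearest human lipid profile still leaves the producer uncertain. Check host DNA in all fifteen, without waiting for one to look canine. Send 0.25 g of each interior for 2–4 million shotgun reads, alongside blanks and sediment, and compare dog and human reads after checking for ancient damage. Report any dog-dominated specimens as possibly canine, and draw your calendar from those that both methods call human.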